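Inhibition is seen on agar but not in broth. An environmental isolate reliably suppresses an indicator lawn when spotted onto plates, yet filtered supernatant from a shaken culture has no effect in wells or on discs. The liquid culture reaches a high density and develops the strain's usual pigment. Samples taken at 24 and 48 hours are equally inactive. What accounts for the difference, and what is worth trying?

The likeliest explanation is that the inhibitor is too dilute in the supernatant. A colony continuously feeds a small volume of agar, whereas a well delivers one dose that diffuses away. Good growth and pigment do not show that the inhibitor is being made, since it may be regulated separately.

These are the possibilities, in the order I would pursue them.

1. The compound is dilute or lost during handling. Extract 50 to 100 mL with ethyl acetate or HP-20 resin, and freeze-dry another portion to retain polar compounds. Test at 20 to 50 times the original concentration beside identically treated medium. Also try a methanol extract of the pellet and a low-binding filter, since peptides often stick to cells and membranes.
2. Production requires surface growth or local starvation. Try shallow static cultures in the same recipe as the plates, sampling through day seven.
3. The indicator induces production. Test filtrate from a coculture.
4. The colony depletes iron or acidifies the agar. Check the pH in the zone, and see whether 100 µM ferric chloride or 50 mM MOPS at pH 7 abolishes inhibition. If iron does, use low-iron broth.
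5. The agent is volatile or requires contact. A divided plate tests for volatiles, while contact killing is plausible only if clearing stops at the colony edge.

The quickest way to narrow these down is to grow the producer alone on a 0.2 µm membrane on agar for two or three days, lift it off and overlay the indicator. A zone shows that neither contact nor induction is needed. If there is none, repeat with the indicator mixed into the producer spot.

If broth stays inactive, use plates as your production system. Chop up 10 to 20 well-grown plates and extract them with ethyl acetate or methanol, alongside uninoculated agar. Freezing and thawing the agar, then spinning out the liquid, is an easy way to recover water-soluble activity.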